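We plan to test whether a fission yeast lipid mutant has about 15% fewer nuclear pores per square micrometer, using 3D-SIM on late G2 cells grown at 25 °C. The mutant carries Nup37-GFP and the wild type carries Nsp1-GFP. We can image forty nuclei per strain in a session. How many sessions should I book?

Before counting sessions, notice that your label changes along with your genotype. When each group is measured through its own reporter, any steady disagreement between reporters enters the result, and replication only makes it look more convincing.

In fission yeast, different tagged nucleoporins give reproducibly different pore counts, even when brightness or subcomplex is matched. Nobody knows why, so I can't predict whether your pair would fake a 15% loss or conceal one.

Put Nsp1-GFP in the mutant, and image it beside the Nsp1-GFP wild type in every session, with detection settings fixed. Divide each nucleus's density by that session's wild-type mean. If you would rather keep Nup37-GFP, make a wild type with it and establish a fresh baseline, imaging the old strain alongside. Start with, say, three independent experiments, and let the scatter of their ratios decide how many more to book.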